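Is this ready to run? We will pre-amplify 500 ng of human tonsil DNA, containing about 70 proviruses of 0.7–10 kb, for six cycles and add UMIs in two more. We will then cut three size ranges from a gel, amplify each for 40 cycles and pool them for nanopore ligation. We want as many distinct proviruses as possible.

I would change one step. You are accepting a certain loss of scarce material to prevent a problem that is only projected. Projections of runaway competition usually multiply guessed rates over many steps, so they can be wildly wrong when the process is interrupted and renewed.

The gel presumably guards against short proviruses taking over. That fear is exaggerated for PCR in short, purified rounds, while any provirus lost during extraction is gone for good.

Leave the tagged pool whole and give it four rounds of ten cycles, extending for ten minutes at 65°C. Between rounds, purify with 1.0× beads and move a third of the eluate into fresh mix. This yields enough for ligation and retains 0.7–10 kb products, probably because it replenishes reagents and clears primer artifacts. Look for a broad ladder of bands, and fractionate only if the long ones fail to appear.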